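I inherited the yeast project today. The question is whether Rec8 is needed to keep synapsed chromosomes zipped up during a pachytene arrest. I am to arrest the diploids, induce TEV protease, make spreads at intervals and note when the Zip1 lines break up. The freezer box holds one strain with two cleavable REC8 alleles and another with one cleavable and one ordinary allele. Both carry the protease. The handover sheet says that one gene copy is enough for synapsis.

What should count as unaffected? One copy being enough tells me only that intact protein can build a sound structure. My heterozygote will build with both kinds of Rec8 and then have some cut in place. It could show about half the defect, which I would unknowingly subtract. I will therefore treat it as partial loss and make protease-free versions of both strains as baselines. Yeast may differ from flies, and reports from other labs are mixed, so I will check whether the heterozygote loses Zip1 sooner with protease than without.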